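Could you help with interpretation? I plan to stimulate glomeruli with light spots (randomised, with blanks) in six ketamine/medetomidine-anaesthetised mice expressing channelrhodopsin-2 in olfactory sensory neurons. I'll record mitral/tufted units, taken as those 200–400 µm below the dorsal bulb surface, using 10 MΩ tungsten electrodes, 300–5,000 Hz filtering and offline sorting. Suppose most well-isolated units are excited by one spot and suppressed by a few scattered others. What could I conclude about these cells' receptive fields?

Let's start with what the electrode hears. At 200–400 µm we can approach the granule layer, and granule cells outnumber mitral/tufted cells by tens to one, so could we be counting interneurons? Their somata are roughly 6–10 µm across, against about 20 µm for mitral cells. Their extracellular spikes usually sit near a noise floor of a few tens of microvolts, while nearby mitral/tufted cells give roughly hundreds. To explain the majority pattern, granule cells would have to supply much of our well-isolated sample, which is unlikely.

Next, does one spot mean one glomerulus? A glomerulus is roughly 80–100 µm wide, and superficial scattering adds perhaps tens of micrometres, so a similarly sized spot may catch a neighbour. Passing sensory axons also carry channelrhodopsin. But if either effect dominated, we would expect broad patches or streaks of excitation. A single excitatory spot argues that stimulation is reasonably local.

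Now let's ask what runs out. Firing cannot fall below zero. At a rough baseline of 10 spikes per second, a 200 ms window holds two spikes, so excitation might add ten while inhibition can remove only two. Over 30 repeats we expect about 60 spikes, give or take eight. Silencing is obvious and halving is detectable, but a 10% reduction disappears. We will therefore find strong inhibitory inputs and may miss weak ones, especially in quiet cells.

We can conclude that, under this anaesthetic, these putative mitral/tufted cells have a focal excitatory input, most likely their parent glomerulus, and receive appreciable suppression from a sparse, scattered set of other sites. That favours selective lateral inhibition over a strong, uniform surround within the mapped dorsal area. The number of suppressive spots is a lower bound, and the maps do not identify which interneurons carry the inhibition.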